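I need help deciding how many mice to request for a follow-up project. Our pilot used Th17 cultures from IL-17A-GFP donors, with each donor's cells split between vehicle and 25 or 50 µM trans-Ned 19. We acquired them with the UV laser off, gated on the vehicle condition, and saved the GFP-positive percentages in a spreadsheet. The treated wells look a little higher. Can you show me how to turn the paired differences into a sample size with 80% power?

Each percentage in your spreadsheet arises from counting cells whose green signal exceeds a threshold, whatever produced that signal. In vehicle wells, it comes from GFP and autofluorescence. In treated wells, trans-Ned 19 can add its own fluorescence even with the UV laser off. Negative cells may therefore cross your vehicle gate in every donor, and more so at 50 µM. Because sample size varies with the inverse square of the effect, overstating the effect twofold would leave you with about a quarter of the mice you need at the same variability.

Treat the pilot increase as unresolved and proceed in this order.

1. Repeat the pilot with GFP-negative cells alongside, given vehicle, 25 and 50 µM. Match polarization, exposure, washing and cytometer settings, and check all active detectors for compound signal. This interference is documented by only one laboratory, and there is no standard factor that could repair your spreadsheet.
2. Find the 99.5th percentile of the negative cells in each condition. Use it to gate only the reporter cells in that condition. Everything else depends on these cutoffs.
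3. Verify the result using the vehicle gate. If a fraction f of treated negative cells crosses it, the true reporter fraction is about (observed − f)/(1 − f), provided true positives lie above it. Expect rough agreement with step 2.
4. From the newly gated data, calculate each donor's treated-minus-vehicle difference at your primary dose. Call the mean d and the standard deviation s.
5. For 80% power at a two-sided 5% level, start from n = 7.84 × (s/d)². Refine this with paired t-test power software, since the approximation runs low for small samples. If d is near zero, reconsider the project before requesting animals.
6. Allow enough cells for ELISA, a second antagonist such as BZ194, and a proliferation assay, since 50 µM trans-Ned 19 can partly inhibit division.

A real increase may well remain, and that is the one to plan around.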